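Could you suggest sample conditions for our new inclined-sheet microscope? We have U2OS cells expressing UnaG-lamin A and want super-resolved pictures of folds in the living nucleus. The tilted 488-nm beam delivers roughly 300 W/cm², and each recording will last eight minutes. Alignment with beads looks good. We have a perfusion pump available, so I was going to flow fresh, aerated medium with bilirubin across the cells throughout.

Skip the aerated perfusion. Whatever the beam angle, oxygen makes UnaG switch off about five times faster, costing you photons, and prolonged intense light can immobilize unprotected cells. Fill the chamber generously with phenol-red-free, high-glucose DMEM, 75 mM HEPES at pH 8 and 2% w/v glucose. Immediately before recording, mix in glucose oxidase (560 µg/mL), catalase (400 µg/mL) and bilirubin (0.3–1 µM). You will still get sustained blinking, and the cells should tolerate the laser better. Survival evidence covers only epi-illuminated Cos7 cells, so restore growth medium and track your cells' movement and viability against unlit neighbours.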